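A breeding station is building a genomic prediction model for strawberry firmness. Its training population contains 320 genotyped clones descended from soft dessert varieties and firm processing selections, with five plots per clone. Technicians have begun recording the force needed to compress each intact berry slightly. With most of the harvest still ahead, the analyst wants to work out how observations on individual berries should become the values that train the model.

Start with what resists the instrument. Skin stretches, flesh deforms, and berry size and water status can alter the response. A plausible, though untested, model for the reading is C = aS + bF + N, where S is skin strength, F is flesh firmness, a and b are positive weights, and N collects the other influences.

An allele that changes skin by s and flesh by f therefore changes C by as + bf. Strawberry loci can affect these tissues in opposite directions, so the terms may cancel. Meanwhile, environmental variation in N adds noise. A precise reading can thus carry little genetic information, and two coarse scores aimed at S and F can carry much more.

This leads to the central step, which is to score each tissue by hand. Jointly trained assessors rub the skin with a thumb and squeeze the flesh gently, using nine-point scales from very fragile to very strong and from very soft to very firm.

Ripeness, storage and handling also change texture. Hence, take three ripe primary or secondary berries per plot, assess them on harvest day, and compress them before scoring.

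Each score still reflects its day and its judge. Record both, and fit score = genotype + picking date + assessor + error for each tissue, with genotype fixed and date and assessor random. Check the random terms and block by likelihood ratio tests, since date can absorb block. Train on the adjusted genotype means, weighted by replication.

Averaging r replicates reduces residual variance Ve to Ve/r. With genotypic variance Vg, estimated by refitting genotype as random, the genetic share of variation among means is H² = Vg/(Vg + Ve/r). Calculate this for all three measurements, and correlate predictions with held-out means over about 100 random 80:20 splits.

Retain both scores as primary traits unless compression matches them on both counts. The check matters because the supporting evidence is slim, and extra fruit or steadier temperatures might improve the instrument.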